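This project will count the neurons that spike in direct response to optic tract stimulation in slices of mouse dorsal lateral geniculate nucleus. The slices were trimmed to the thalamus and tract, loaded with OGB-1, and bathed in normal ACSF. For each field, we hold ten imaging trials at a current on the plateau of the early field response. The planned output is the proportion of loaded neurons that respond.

Responder counts mislead when recurrent cortical circuits generate UP states at currents too low for most direct spiking. Mapping then calls for strong stimulation in high-divalent ACSF. Our slices contain no cortex, and geniculate relay cells lack a comparable recurrent excitatory network, so we will analyze the existing recordings conventionally. We will average each field's trials, identify neurons with ΔF/F more than three baseline standard deviations above rest over roughly 130 ms, and divide by the number loaded. Routine patch recordings of latency and jitter will check that the responses are monosynaptic.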